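A normal-sized PCR band can come from a mutant fly. After a mobile DNA element is excised, the gene's protein may be undetectable, possibly because of a tiny distant lesion. Screening by band size discards that line.

An apparently empty culture well can likewise hold a productive mammary progenitor whose clone is too small to notice. Counting visible growths misses it, although replating reveals it. Both screens recognise only conspicuous positives.

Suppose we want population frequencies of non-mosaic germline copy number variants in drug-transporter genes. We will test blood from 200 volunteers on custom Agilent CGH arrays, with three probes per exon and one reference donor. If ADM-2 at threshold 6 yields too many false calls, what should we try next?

The tempting answer, a higher cutoff, again makes prominence the test of truth, concentrating losses among small cases.

| Screen | Requirement | Real case lost |
|---|---|---|
| Flies | Altered band | Subtle mutant |
| Wells | Visible growth | Small clone |
| Arrays | High score | Short variant |

Scores increase with probe count. Short variants often hover just above 6, while long, shallow artifacts can top 8. Tightening can therefore halve true calls, understating frequencies while hardly improving precision.

Instead, keep threshold 6 and admit intervals of two or more probes with absolute mean log2 ratios above 0.3. Filter on height: a third of the probes, and two in three-probe calls, must reach +0.5 or −0.8. Inspect all profiles, including regions without calls, and confirm variants independently before reporting frequencies.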